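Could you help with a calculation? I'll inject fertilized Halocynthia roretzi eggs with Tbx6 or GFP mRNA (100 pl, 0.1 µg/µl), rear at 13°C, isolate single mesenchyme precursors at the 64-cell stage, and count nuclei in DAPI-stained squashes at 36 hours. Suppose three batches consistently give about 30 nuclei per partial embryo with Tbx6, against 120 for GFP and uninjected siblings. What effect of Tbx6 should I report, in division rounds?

The straightforward reading is that Tbx6 removes about two rounds of division. Each partial embryo starts from one cell, so the number of rounds is the base-two logarithm of the nuclear count. Your controls give log2(120), or about 6.9 rounds after isolation, and Tbx6 gives log2(30), or about 4.9. The difference is log2(120/30), which is 2. These are effective averages, since the descendants need not all divide equally often.

That attribution would fail if puncturing the egg or loading it with 10 pg of synthetic RNA reduced later divisions by itself. In that case, though, the GFP embryos would also fall short, because they receive the same puncture, volume and mass of RNA. They instead match their uninjected siblings at 120 nuclei in all three batches. The procedure therefore has no appreciable effect on the count, and it cannot account for a fourfold drop.

For the uncertainty, calculate the difference in rounds between GFP and Tbx6 within each batch, then give the mean and spread of those three values, treating batches as your replicates.

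The straightforward reading holds. Report that Tbx6 mRNA reduced the divisions completed by isolated mesenchyme precursors by about two rounds, from roughly seven to five between the 64-cell stage and 36 hours, corresponding to 75% fewer nuclei.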